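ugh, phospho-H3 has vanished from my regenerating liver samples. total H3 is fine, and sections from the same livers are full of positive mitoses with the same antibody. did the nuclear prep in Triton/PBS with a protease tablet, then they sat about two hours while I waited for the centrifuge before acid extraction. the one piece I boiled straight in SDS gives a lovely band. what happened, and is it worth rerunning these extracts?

Phosphatases almost certainly stripped the mark during those two hours. A standard protease tablet doesn't inhibit PP1 or PP2A, which stay active in Triton lysates, even slowly on ice. Boiling in SDS killed them immediately, which is why that piece kept its band.

I wouldn't rerun these extracts for phospho-H3. The phosphate is gone, and any residual signal would reflect handling as much as biology. Keep them for total histones or stable methyl marks.

If you have frozen liver left, the easiest fix is to powder it under liquid nitrogen, add 10 to 20 volumes of hot 2% SDS buffer, heat at 95 °C for 5 to 10 minutes, then sonicate and spin. Measure protein by BCA before adding reducing agent and dye, and run your good sample alongside as a positive control.

If you need acid extracts, add 20 mM NaF, 20 mM beta-glycerophosphate and a PP1/PP2A inhibitor such as 1 µM microcystin-LR to ice-cold lysis and wash buffers. Get the nuclei into 0.2 M sulfuric acid within about 20 minutes, and leave the tissue frozen until the centrifuge is yours. Once in acid, the samples can safely wait.

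If there's no tissue left, counting phospho-H3-positive hepatocytes in your sections still gives you a good mitotic readout.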